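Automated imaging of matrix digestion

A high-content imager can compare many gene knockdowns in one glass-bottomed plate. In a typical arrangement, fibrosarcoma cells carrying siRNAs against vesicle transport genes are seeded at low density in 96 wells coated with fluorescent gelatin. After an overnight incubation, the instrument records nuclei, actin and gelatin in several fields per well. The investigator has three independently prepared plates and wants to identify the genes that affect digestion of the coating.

The usual software routine measures dark gelatin within each cell outline, which discards holes made by secreted, vesicle-borne protease. These can change much more than the holes beneath cells. Dividing all holes by the number of nuclei is no remedy, because pooling dilutes the larger change.

Instead, threshold actin, fill gaps in the mask, and assign every spot to the inside or the outside. Check the detection settings against blind manual counts so that small spots survive. Report three values for each well.

1. The degrading percentage is 100 × cells with underlying spots ÷ all cells.
2. Local activity is inside spots ÷ degrading cells.
3. Distant activity is outside spots ÷ (field area − mask area).

Estimate false spots from unseeded wells. Match incubation times and cell densities, since distant activity is not corrected for cell number, and exclude crowded wells.

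For distant hits, track live cells on the same gelatin, for example every 10 minutes for 16 hours. If cells with more spots are no faster, extra travel is an unlikely cause. Confirm secretion by testing conditioned medium and pelleted vesicles for protease.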